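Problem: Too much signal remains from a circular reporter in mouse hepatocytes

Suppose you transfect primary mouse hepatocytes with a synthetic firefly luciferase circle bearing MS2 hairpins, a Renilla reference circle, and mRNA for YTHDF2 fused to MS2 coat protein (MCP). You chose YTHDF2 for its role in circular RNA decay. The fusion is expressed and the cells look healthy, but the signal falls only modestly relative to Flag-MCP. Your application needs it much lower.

Widen the choice of effector before spending more time on this one. Selecting only known circle-decay proteins leaves out CNOT7 and DCP1A. Although they normally act in deadenylation and decapping, either can be tethered to remove over 90% of luciferase output from a synthetic circle in cultured human cells. Such strong repression is not established in primary cells, so measure it in your hepatocytes.

1. Prepare CNOT7, DCP1A, YTHDF2 and Flag as MCP fusion mRNAs. Do not substitute inactive CNOT7 (D40A) for Flag, since that mutant retains repressor activity.
2. Deliver each with the reference and your circle, both with and without hairpins. An effector:target:reference ratio of 6:1:1 is a starting point.
3. At 48 hours, divide each firefly/Renilla ratio by the mean Flag-MCP ratio for that target.
4. If raw hairpin-free output drops too, reduce the dose and check toxicity. If no fusion represses, check expression of each and the placement of the hairpins.

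Continue with whichever fusion lowers output most in a hairpin-dependent way.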